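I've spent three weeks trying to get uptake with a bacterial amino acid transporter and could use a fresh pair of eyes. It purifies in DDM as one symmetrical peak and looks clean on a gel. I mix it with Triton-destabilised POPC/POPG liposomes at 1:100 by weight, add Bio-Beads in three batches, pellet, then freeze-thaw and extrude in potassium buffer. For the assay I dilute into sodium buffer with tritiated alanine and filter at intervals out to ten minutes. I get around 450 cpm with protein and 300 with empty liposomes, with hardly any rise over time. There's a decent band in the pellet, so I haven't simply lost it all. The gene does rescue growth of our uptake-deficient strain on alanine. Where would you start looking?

I'd first check whether your vesicles hold a gradient. Residual Triton or DDM is my best bet, and would give this small, flat signal. Use about 30 mg of wet Bio-Beads per mg of total detergent, add a fresh overnight batch, and wash by pelleting. Test retention with trapped calcein or, better for ion leaks, a potassium diffusion potential with a voltage-sensitive dye. Include the proteoliposomes, since only they received the protein's DDM.

Next is the driving force. Unless you know it's sodium coupled, it may need protons or exchange substrate. From one batch, compare your present conditions, 1 µM valinomycin added to make the inside negative, and valinomycin with pH 6 outside and 7.5 inside. Also try counterflow: load with 5 to 10 mM cold alanine, remove the external pool just before assay, and dilute into label. Counterflow without gradient-driven uptake means the protein works and the energetics are wrong.

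If the vesicles are tight but everything stays flat, change to 3:1 E. coli polar lipid and egg PC at 1:50, because many bacterial transporters need PE. Float the vesicles too, as aggregated protein also pellets. After that, try a faster purification with added lipid.

Meanwhile, measure labelled uptake in your rescued strain against empty vector. That gives you the ion dependence and a sensible alanine concentration without spending protein.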